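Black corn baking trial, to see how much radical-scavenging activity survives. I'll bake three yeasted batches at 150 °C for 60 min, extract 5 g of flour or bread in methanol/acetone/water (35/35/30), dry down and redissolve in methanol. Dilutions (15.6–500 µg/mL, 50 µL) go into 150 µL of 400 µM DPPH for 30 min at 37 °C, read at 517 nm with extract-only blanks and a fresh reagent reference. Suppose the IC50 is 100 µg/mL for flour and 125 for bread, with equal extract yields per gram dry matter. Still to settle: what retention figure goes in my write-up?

A higher IC50 means a weaker extract, so I need the inverse ratio, 100/125, or 0.80. Equal extract yields carry that ratio over to a dry-matter basis. Now I want to see whether anything about black corn undermines it.

DPPH works most simply with soluble, colourless antioxidants, where only the radical absorbs at 517 nm. Black corn anthocyanins absorb there too, and baking destroys some of them. However, the extract-only blanks subtract that colour at each dilution. What remains is any pigment change during the reaction. The wells contain 300 µM DPPH, giving a starting absorbance of roughly 2, while crude extract at these concentrations in unacidified methanol probably contributes only hundredths. Erasing the IC50 difference would take a differential error of roughly 0.2, so I don't think colour explains it.

The method also relies on the active compounds being in solution, whereas much of corn's ferulic acid is bound to cell walls. Baking can release some of that and generate Maillard reductants while destroying anthocyanins. Those contributions could be appreciable, but they are real scavenging activity in the bread. They make the figure a net retention of extractable activity without changing the calculation.

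Could an artificial radical misrepresent the comparison? Another assay would weight the compounds differently and might give another percentage. That would matter for a claim about total antioxidant capacity or health benefits, but the question here is radical scavenging, with both materials tested in the same solvent for the same time.

I would write that the bread retained about 80% of the flour's extractable DPPH-scavenging activity per gram of dry matter, a net loss of 20%, and give both IC50 values. If the recipe adds substantial dry ingredients other than this flour, I would state their proportion, because the figure includes their effect as well as that of fermentation and baking.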